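When does an accurate assay give the wrong amount? One example is protein measurement in isolated fat cells. Albumin from the isolation buffer lingers through repeated washes, and since the cells have little protein of their own, it makes up a substantial part of the reading.

Another is the infrared measurement of polymer bonded to cellulose. Unbonded, crosslinked particles become enclosed when the cellulose is brought out of solution, and the instrument counts them as well. In both, a sum is mistaken for one of its terms. The following case concerns a greenhouse.

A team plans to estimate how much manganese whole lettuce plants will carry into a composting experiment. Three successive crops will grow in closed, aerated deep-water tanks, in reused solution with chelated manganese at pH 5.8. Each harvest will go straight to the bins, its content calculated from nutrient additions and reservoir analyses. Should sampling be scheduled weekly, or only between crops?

Either schedule yields a sum of all removals, which exceeds crop removal whenever another process operates. The plants' manganese stands where the cell protein and bonded polymer stood, and unexplained losses stand for the albumin and loose particles. The bins could be credited with manganese they never received, and its absence later blamed on leaching.

The discrepancy varies among systems from nothing to over half of depletion. It can be large even with chelation, this pH and good recovery of other elements. Unlike albumin, its source is unidentified and cannot simply be left out.

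The essential sampling time is therefore each harvest, before composting. Determine the dry mass and manganese concentration of roots, young leaves and mature leaves, multiply, and sum. Including roots in the bins does not ensure that the missing manganese goes with them. Solution analyses between crops, with measured additions, complete the budget. If a crop is composted unsampled, record its depletion, undiscounted, as an upper bound.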